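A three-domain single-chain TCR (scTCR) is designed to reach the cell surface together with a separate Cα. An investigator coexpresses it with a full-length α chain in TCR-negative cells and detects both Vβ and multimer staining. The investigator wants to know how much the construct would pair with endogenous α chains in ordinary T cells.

Mispairs form from available α and available scTCR. Here both lack other partners, so nearly any α gives staining. In T cells, β depletes the first pool and supplied Cα depletes the second. Therefore add a nonparental, full-length β and Cα, separately and together, and judge only the mispairing that survives.

Correct assembly also stains, so its binding must be removed. Mutate CDR3α so that the scTCR still expresses with Cα but cannot bind multimer, then supply intact parental α. Restored binding now measures Vα replacement. Evidence is limited, so confirm in primary T cells.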